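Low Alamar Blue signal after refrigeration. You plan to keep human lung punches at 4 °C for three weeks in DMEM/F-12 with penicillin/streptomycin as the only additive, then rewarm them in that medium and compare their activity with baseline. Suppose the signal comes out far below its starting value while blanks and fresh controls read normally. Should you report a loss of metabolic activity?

Yes. A low reading calls for a look at iron chelators when human lung slices spend three to four weeks cold in complete TiProtec and are rewarmed in it. There, deferoxamine and LK 614 lower Alamar Blue activity, a loss that live/dead staining can miss. Your medium contains neither compound, so they cannot be depleting iron or suppressing dye reduction. Read the assay in the ordinary way: subtract the blanks, divide each punch's value by its baseline, and report the decline as metabolic activity lost over storage and rewarming.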